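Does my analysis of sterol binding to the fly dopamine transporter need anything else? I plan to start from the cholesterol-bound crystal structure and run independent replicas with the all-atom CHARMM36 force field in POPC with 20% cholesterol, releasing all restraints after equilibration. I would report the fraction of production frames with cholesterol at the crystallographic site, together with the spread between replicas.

Your plan is fine. Extra handling is needed in coarse-grained Martini 2.2 simulations of monoamine transporters with the ElNeDyn elastic network, where a core-facing tyrosine swings into the membrane and cholesterol binding changes considerably.

You are running all-atom dynamics from an experimental structure. If that swing is an artifact of the coarse-grained setup, you don't have its source. If it is a real motion, your simulation should be free to sample it. Either way, leave the tyrosine alone, count the bound frames, and report the occupancy and spread as planned.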